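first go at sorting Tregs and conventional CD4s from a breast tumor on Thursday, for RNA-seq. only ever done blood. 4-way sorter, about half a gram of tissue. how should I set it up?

Mince finely, digest for 30 to 45 minutes at 37 °C in 1 mg/ml collagenase IV plus DNase I, and filter at 70 µm. Avoid dispase, which can strip CD4.

Fc block, then gate live CD45+ CD3+ CD4+ CD8- singlets. Take CD25hi CD127lo as Tregs and CD25- (any CD127) as conventional, leaving a gap because activated tumor CD4s raise CD25. Give CD25+ CD127+ cells their own tube. They're mostly conventional in blood but can be Treg-like in breast tumors, so compare their FOXP3, CCR8 and CTLA4 with the other two fractions. Matched blood and CD25 and CD127 FMOs help place the gates.

Use a 100 µm nozzle, purity mode and chilled tubes, with Tregs in an outer stream. Expect hundreds to several thousand Tregs, so sort directly into lysis buffer, minding dilution by sheath, and freeze for a low-input kit. Collect similar numbers of each, and check purity on spare conventional cells.

Before Thursday, mock-digest some PBMCs to confirm that your markers survive.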